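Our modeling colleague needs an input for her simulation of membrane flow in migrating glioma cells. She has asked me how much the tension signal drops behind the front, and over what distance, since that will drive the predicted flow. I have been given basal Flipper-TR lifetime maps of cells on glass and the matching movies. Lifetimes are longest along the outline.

I mustn't give her the steep outer drop, or she will overpredict flow. That 1–2 µm rim persists without protrusion, probably because unadhered membrane there reads about 0.25 ns higher. She needs the gentle decline extending 10 µm or more.

I'll plot lifetime against edge distance, find where retracting edges flatten, and cut that width, around 2–3 µm, from the fronts too. Then I'll fit a line out to 10–12 µm and send its slope in ns/µm. The cutoff is a judgment, so I'll check that going 1 µm deeper changes little.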